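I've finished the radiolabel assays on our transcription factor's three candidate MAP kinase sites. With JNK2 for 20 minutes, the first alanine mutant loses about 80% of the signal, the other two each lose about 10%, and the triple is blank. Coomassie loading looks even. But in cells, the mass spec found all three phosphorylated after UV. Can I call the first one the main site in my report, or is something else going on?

Yes, you can call it the main JNK2 site in vitro. Your results agree well: the individual losses add up to about 100%, as expected for largely independent sites, and the blank triple indicates that there is no appreciable phosphorylation elsewhere.

The cell data don't conflict with that. Mass spec can detect a site phosphorylated on a small fraction of molecules, so finding all three says nothing about their relative amounts. UV also activates p38 and other JNK isoforms, and longer exposure to active kinase can let slower sites fill up.

For the report, you could write: "Site 1 is the major site phosphorylated by JNK2 in vitro, as its substitution with alanine reduced incorporation by about 80%. Substitution of site 2 or 3 each reduced incorporation by about 10%, and the triple mutant showed no detectable labelling. All three sites were phosphorylated in UV-treated cells, although their relative occupancy was not determined."

Give the reaction time and number of replicates, and avoid ranking the two minor sites, since 10% differences are often within the error of this assay.

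You don't need more experiments for that statement. If you want to take it further, the next step depends on the claim:

- To show that it is the kinetically preferred site, compare the three double mutants, each retaining one site, at 2, 5, 10, 20 and 60 minutes. This also measures the weak sites directly and tests whether they need the first one.
- To call it the main site in cells, compare wild type and the alanine mutants on a Phos-tag gel before and after UV, or measure occupancy by targeted MS with labelled peptide standards. Raw intensities of different peptides aren't comparable.
- To attribute the cellular phosphorylation to JNK, pretreat with JNK-IN-8, alongside a p38 inhibitor for comparison.

Keep the other two sites in any functional work, because a slowly phosphorylated site can still control activity.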